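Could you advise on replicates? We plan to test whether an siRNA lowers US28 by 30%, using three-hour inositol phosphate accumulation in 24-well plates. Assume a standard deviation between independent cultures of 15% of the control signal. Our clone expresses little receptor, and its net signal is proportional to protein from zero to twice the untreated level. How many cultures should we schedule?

Sizing an experiment from a downstream output can go wrong if that output hides losses upstream, much as normal muscle calcium peaks can hide poor transmitter release in worms. Abundant US28 does this. It acts like a large reserve without ligand, probably because the pathway is nearly saturated, so removing over 90% leaves about half the signal, and even undetectable receptor can signal strongly.

That requires working on the flat part of the curve, whereas your whole range is proportional. A 30% loss of protein should therefore lower net signal by 30%, or two standard deviations.

Use the ordinary power calculation. Six independent cultures per group will give you over 80% power in a two-sided t-test at the 5% level. Subtract receptor-negative background and compare with control siRNA as usual.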